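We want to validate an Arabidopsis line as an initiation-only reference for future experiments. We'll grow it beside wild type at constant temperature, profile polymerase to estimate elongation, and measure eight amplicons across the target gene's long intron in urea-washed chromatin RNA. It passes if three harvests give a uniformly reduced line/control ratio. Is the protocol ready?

Your pass criterion is the absence of a trend in a signal that may have several sources. Mixing sources can erase a trend that is strong in one of them. Geneticists encounter this when a regulator's binding sites stand out in one cell type's DNA regions but disappear in an analysis of the entire tissue.

For you, the informative source is nascent RNA, which is richest at the 5' end. Excised introns, or lariats, may also remain after washing, and slow 5'-to-3' degradation would give them an opposing gradient. A faster-splicing line could then pass, and mislead every experiment that uses it. Retention has only been inferred at one gene, but a reference line warrants the check.

Add total RNA tiling from the same harvests. Begin with the wild-type profile, calibrated across amplicons. If it falls toward the 3' end, lariat degradation outpaces elongation, and a rising total RNA ratio suggests slower splicing. If it climbs, that ratio suggests faster splicing. Fit both fractions with a lariat term and a shared retained fraction, and accept the line only if both ratios are flat and the fit needs no processing change.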